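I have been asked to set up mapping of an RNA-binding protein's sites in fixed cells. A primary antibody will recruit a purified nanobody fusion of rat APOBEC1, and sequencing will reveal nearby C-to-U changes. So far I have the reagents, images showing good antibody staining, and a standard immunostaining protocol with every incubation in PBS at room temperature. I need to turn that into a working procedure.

What catches my eye is that the enzyme never leaves room-temperature PBS. That suits staining, but either 75 mM NaCl or cooling to 25 °C can silence this purified deaminase in a Sanger assay. I could get perfect targeting and almost no marks.

Since other groups have had mixed results, I'll first check a test RNA overnight at 37 °C in 20, 50, 75 and 150 mM NaCl, with storage salt counted and a no-enzyme control. Roughly one-quarter conversion would satisfy me.

Then I can exploit the inhibition, because it reverses. I'll keep PBS for binding and washing, on ice, so free fusion has little chance to edit, and try doses around 1 µg/mL. To start the reaction, I'll rinse twice with cold 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and RNase inhibitor, then incubate in that mixture overnight at 37 °C.

I'll trust only clusters that recur in three replicates and are absent from buffer-only samples, provided known sites are enriched over a control without primary antibody.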